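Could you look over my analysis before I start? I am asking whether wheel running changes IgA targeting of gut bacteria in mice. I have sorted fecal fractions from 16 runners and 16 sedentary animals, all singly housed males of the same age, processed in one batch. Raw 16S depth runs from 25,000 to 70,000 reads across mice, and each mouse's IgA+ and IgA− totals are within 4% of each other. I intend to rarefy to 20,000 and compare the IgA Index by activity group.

Your plan is sound. What I looked for was a gap in raw depth between the two fractions of the same mouse. Such gaps can affect the index even in rarefied data, and would call for testing the log2 ratio of the paired totals and adding it to your model. Your pairs agree within 4%, so there is practically nothing to adjust for. The spread between mice does not create that imbalance.

Go ahead and rarefy, discard sparse taxa, and fit index ~ activity. Correct for false discoveries across taxa, then bootstrap whichever effects remain.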